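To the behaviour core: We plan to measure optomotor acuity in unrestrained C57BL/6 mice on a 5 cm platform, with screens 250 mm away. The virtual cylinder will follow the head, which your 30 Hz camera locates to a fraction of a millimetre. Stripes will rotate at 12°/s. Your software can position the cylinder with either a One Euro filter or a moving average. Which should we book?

Tracker jitter is the usual concern in choosing a filter, but at that precision it need not decide anything. What matters more is that your subject moves the display and can also see it move. Wherever an automatic correction is itself a stimulus, it can provoke a movement that demands another correction, and the two keep each other going.

Here, every shift of the cylinder widens the stripes on one side and narrows them on the other. A quick shift can agitate a mouse, probably because it resembles an approaching object. The mouse jerks, the cylinder follows, and the mouse jerks again. Such bouts interrupt stripe following, so you could underestimate acuity, by an amount nobody has established.

Please book the moving average, and make the recentering deliberately slow. The One Euro filter smooths least during sudden movements, just when you need it most. We will start at 20 frames, about 0.7 seconds, applied to the cylinder centre alone. Stripe rotation and the head angles used for scoring will bypass it. The cost is modest: a 10 mm offset changes spatial frequency by up to about 4%, until the mouse settles.

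That window rests on limited experience, so bring live mice for tuning. We will log head and centre positions, look for jerks that both follow and trigger shifts, and lengthen the window until those bouts disappear. That setting will then stay fixed for all your groups.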